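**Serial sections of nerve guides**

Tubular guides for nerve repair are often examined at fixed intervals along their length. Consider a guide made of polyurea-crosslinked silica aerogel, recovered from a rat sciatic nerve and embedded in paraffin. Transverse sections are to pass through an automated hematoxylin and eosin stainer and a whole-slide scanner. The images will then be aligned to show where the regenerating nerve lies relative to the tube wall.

Automated staining requires the same care in mounting as staining by hand. The aerogel wall endures paraffin processing and microtomy, yet is easily shed in the first baths when mounted on Superfrost, poly-L-lysine or silane slides. The scanner then records a blank ring. Repeated along the series, this can suggest that the guide has dissolved or that fluid surrounds the nerve.

The remedy is to substitute egg albumin-coated glass for the laboratory's stock slides. Albumin can retain the aerogel through staining and coverslipping, possibly by acting as a glue, although that explanation is untested.

Collect 5 µm sections on albumin, with duplicates at every level. Experience with this coating is limited, so send one duplicate and a section of unimplanted guide through the actual instrument program first. Inspect the wall before dewaxing and after coverslipping, and load the full series only if it stays attached. At any level where the wall is lost, stain a duplicate or exclude the wall and disturbed interface from the reconstruction as not assessable.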